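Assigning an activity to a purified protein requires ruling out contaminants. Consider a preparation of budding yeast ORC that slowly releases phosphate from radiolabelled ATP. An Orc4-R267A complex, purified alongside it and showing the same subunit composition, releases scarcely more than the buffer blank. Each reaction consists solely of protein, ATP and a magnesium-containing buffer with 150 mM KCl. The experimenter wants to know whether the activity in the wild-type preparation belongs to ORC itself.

The mutant is an appropriate control here, and the usual reading holds. Orc4-R267A causes trouble when it is used to ask whether origin binding needs hydrolysis. In gel shifts with substantial salt and competitor, it lacks ATP-stimulated binding, so that question calls for wild-type ORC with ATPγS. These reactions contain no DNA, however, and weak origin binding cannot affect their outcome.

Proceed with the standard comparison. Sample equal concentrations of the two complexes at several times, subtract the buffer blank, and fit the linear part of each phosphate release curve. Divide each slope, in moles of phosphate per minute, by the moles of ORC present to obtain turnover per complex.

The substitution removes the arginine finger that Orc4 supplies to the Orc1 active site. An unrelated ATPase carried through the purification should be unaffected and appear in both samples. Near-background activity in the mutant therefore supports assigning the wild-type activity to ORC. Repeat with independent preparations, as for any enzyme, since contamination can vary between batches.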